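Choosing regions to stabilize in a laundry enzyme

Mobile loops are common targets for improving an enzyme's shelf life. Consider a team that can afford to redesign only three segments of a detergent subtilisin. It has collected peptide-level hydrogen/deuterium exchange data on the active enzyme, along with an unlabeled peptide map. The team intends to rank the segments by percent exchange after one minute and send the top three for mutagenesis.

The customary normalization uses protein left for hours in deuterated denaturant, which assumes that catalysis stops at once. Yet a protease may cleave itself even in 6 M guanidine. Segments containing its preferred residues can then vanish from the control, and a good candidate for redesign may never enter the ranking.

Two controls are therefore needed. Pretreat one portion of folded subtilisin with a saturating active-site inhibitor and establish that activity is gone. Treat another with solvent. Incubate each in 6 M deuterated guanidine with reductant for three hours at 25 °C, keeping the samples' deuterium fraction and workup.

Rank segments by 100 × (sample mass gain)/(control mass gain). Use the inhibited portion wherever cleavage threatens a peptide. The solvent portion provides the catalytic peptide, if intact, which a covalent inhibitor can obscure. List segments without either value separately as uncorrected.

This behavior is documented only qualitatively, in another protease. To see whether subtilisin shares it, look for mapped peptides that fade in the solvent portion but persist with inhibitor.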